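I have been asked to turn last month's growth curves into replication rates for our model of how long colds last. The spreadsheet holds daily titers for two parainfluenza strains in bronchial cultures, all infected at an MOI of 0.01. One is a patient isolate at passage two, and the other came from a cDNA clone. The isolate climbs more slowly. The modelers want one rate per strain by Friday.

Before fitting, I need to know whether that slowness belongs to the strain. Passaged stocks can carry defective particles that escape titration and suppress growth even at 0.01, and my rates would inherit the error. I'll request both viruses at 0.001, 0.01 and 0.1, in triplicate in one culture batch, with 0.001 as the primary fit. If the isolate lags only at higher doses, I'll treat that as a probable stock artifact. Support for 0.001 is limited, so I'll check with an independent stock. Friday's rates must be labeled provisional.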